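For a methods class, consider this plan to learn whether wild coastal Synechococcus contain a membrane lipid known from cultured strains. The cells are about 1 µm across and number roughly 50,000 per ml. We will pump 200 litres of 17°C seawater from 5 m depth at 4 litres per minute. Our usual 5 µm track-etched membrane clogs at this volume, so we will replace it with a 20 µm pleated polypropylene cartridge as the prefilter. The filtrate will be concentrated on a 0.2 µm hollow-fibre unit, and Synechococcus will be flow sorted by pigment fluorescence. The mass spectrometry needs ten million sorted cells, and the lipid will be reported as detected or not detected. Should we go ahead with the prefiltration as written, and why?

The prefilter needs to pass enough intact Synechococcus and leave a sample that can be concentrated and sorted.

Cells of 1 µm should pass a 20 µm cartridge readily. Pleated polypropylene has a less sharp cutoff than a track-etched membrane and may trap some, especially those in aggregates or as it loads. However, 200,000 ml × 50,000 cells per ml gives ten billion cells, and ten million divided by ten billion is a required recovery of only 0.1%. Even heavy losses are tolerable, and a presence test does not need a perfectly representative sample.

The coarser filter will admit more algae and grazers, which might contain the same lipid. But the 5 µm membrane also passed small eukaryotes and bacteria, so purity always depended on the sorter. Phycoerythrin fluorescence, with the usual chlorophyll and scatter gates, separates Synechococcus well from these, including the larger cryptophytes.

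The extra material could foul the hollow fibres, but hollow-fibre units are suited to such suspensions, and even a tenth of the volume would contain 20,000 ml × 50,000, or one billion cells. Grazing or lipid turnover could also occur during handling. Pumping takes only 200 ÷ 4 = 50 minutes, however, which is unlikely to eliminate either the population or a membrane constituent.

Finally, polypropylene can shed additives that interfere with mass spectrometry. Here they would be diluted in a large volume, dissolved material would mostly leave with the permeate, and sorting would carry over very little of the remaining water. The cartridge lies well upstream of the extraction.

The prefiltration should go ahead as written. It is very likely to supply ample sortable cells, and the change of filter gives no substantial reason to expect a false detection or a missed one.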